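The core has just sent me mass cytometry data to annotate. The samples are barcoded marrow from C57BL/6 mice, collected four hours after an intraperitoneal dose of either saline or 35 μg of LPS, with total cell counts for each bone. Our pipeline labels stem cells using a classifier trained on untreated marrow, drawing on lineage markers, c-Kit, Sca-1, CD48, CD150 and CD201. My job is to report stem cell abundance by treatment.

A classifier trained on resting marrow will expect stem cells to carry CD201. Four hours into an LPS response they carry much less, whether the antibody bears a metal or a dye, so relabeled cells would masquerade as depletion. I will remove CD201 from cell assignment, gate Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ uniformly, and multiply that frequency by each bone's cellularity. CD201 signal gets a separate plot. I anticipate level counts, but since that is not widely tested, I will also look for Sca-1 and c-Kit drift between treatments.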